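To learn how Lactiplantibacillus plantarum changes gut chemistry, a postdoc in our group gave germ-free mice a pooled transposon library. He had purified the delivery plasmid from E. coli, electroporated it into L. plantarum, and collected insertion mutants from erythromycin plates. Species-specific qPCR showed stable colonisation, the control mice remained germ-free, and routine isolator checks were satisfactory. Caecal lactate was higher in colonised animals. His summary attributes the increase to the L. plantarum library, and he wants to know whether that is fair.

His reading is fair. Attribution becomes doubtful when a library is made by conjugation, because live E. coli donor cells can survive selection, be harvested with the mutants and multiply in a germ-free gut, unseen by qPCR for the intended species. Here the plasmid arrived as purified DNA by electroporation. The E. coli used to prepare it was never mixed with the recipient, so there was no donor to carry over, and no extra counterselection or donor assay is called for.

He can finish the analysis in the ordinary way. He should express lactate per gram of caecal contents, compare the groups with allowance for shared cages, and give the effect size with a confidence interval. If lactate was picked from a larger panel, he should correct for multiple testing. The methods should record how the library was built, the colonisation levels and the routine sterility checks. He can then report that colonisation with the L. plantarum library raised caecal lactate.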